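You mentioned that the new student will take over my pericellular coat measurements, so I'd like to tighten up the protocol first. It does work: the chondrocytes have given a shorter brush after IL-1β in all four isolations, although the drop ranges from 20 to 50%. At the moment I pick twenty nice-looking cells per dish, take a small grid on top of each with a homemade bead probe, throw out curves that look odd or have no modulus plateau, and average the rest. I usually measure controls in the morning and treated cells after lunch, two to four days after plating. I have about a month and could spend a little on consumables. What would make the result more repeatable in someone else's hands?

The biggest gain is to stop measuring controls in the morning and treated cells after lunch, because treatment is currently tied to probe fouling, drift and time of day. Alternate coded dishes, stagger the IL-1β additions to match exposure, and keep temperature and time outside the incubator constant.

Next, fix the day after plating, say day three, since chondrocytes rebuild their coat and change phenotype in culture. Standardise seeding density and passage, and spend the money on one serum lot, single-use IL-1β aliquots with carrier protein, and uniform beads. Calibrate each probe and use the same one for both conditions.

Then turn your judgement into written rules. Take the nearest isolated, attached cell to each preset stage position, and fix the grid, speed and force. Script the rejection criteria and report losses by group, because a thick coat can prevent a plateau and get selectively discarded. Rerun your old data this way first. Take a median per cell, and treat the isolation as the replicate.

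Use the last fortnight for you and the student to measure the same coded dishes, including a hyaluronidase control. Four drops out of four is encouraging, and some of that 20 to 50% spread is probably biological, so judge the handover by how well you agree on the same isolation.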